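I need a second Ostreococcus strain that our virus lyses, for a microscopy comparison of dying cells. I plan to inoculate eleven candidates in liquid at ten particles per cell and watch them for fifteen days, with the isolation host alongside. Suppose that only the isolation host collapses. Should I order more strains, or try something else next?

An inactive lysate would be everyone's first guess, but the collapse of the isolation host would exclude it.

I would have eleven rejections from a single procedure. A search like that finds only what its procedure can display, and feeding it more candidates preserves whatever it overlooks. An easy positive says little about faint ones.

My procedure is liquid infection, which can leave Ostreococcus strains apparently unharmed even though the same virus clears them in soft agarose. The explanation is still open. I might be discarding the very strain I need.

Before ordering anything, I'd retest all eleven in both formats from shared starters, keeping liquid because occasional pairs lyse only there. I'd put duplicate 3 µl spots on cells in 0.15% agarose and look after seven days. Any clearing would get a dilution series, where discrete plaques would indicate propagation. I'd note the outcome by format, and if lysis proved confined to agarose, take my microscopy samples of both strains from plates.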